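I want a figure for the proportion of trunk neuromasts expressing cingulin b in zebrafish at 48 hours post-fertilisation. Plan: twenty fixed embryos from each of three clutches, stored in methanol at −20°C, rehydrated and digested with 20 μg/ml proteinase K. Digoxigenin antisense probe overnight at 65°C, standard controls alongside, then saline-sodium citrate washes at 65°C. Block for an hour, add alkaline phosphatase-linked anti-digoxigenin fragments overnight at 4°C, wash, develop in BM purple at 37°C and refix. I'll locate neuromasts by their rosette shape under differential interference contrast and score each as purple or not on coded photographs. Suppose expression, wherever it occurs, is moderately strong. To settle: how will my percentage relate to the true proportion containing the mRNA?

The percentage would be too low if expressing neuromasts failed to turn purple, and too high if others turned purple without the mRNA. Missed expression should be uncommon. Neuromasts sit in the skin, where probe and antibody reach them easily, and a moderately strong transcript gives a clear BM purple deposit. Finding them by rosette shape also means that unstained neuromasts enter the denominator, while coding the photographs keeps my expectations out of the scoring.

Could neuromasts go purple through stuck probe, stuck antibody or their own phosphatase activity? To shift the figure, that background would have to be concentrated in the rosettes and dark enough to pass for moderately strong expression. Hybridising and washing at 65°C removes poorly matched probe, and the long, hot incubation largely inactivates endogenous phosphatase. Blocking and using antibody fragments keep antibody sticking low. What remains is usually a faint, diffuse tint, or colour trapped in cavities such as the ear and brain ventricles, which is easy to tell from stained cells in a trunk rosette. Any appreciable sticking or enzyme activity would also show in the standard negative controls developed alongside. Nothing here suggests that background will change the calls.

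That leaves ordinary sampling error. With roughly five to eight trunk neuromasts per side, sixty embryos should provide about 300 to 500 from one side each. Neuromasts in the same embryo are not independent, so I'll calculate the proportion per embryo and report each clutch's mean alongside the overall figure.

My percentage should closely match the true proportion of trunk neuromasts containing cingulin b mRNA at 48 hours, within sampling error and with no substantial bias in either direction.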